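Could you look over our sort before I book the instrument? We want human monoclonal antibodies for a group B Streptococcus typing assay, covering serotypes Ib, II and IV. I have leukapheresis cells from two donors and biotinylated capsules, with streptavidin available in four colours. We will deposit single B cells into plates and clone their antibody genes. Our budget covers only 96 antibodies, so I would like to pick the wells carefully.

The usual first attempt is to dump monocytes, exclude streptavidin binders and sort whatever carries one capsule in two colours. That could spend much of your budget on irrelevant antibodies. These capsules are sialylated, and some B cells appear to capture them through Siglecs regardless of antibody specificity. Such cells pass all three gates.

1. Assign each serotype its own colour pair, assemble each colour separately, and keep an unused pair for background.
2. After viability, Fc-block and surface staining, add unlabelled anti-Siglec-9 at 10 µg/mL. Timing is not established, but start with 15–20 minutes on ice without washing.
3. Add all three serotypes together, titrating around 2.5 µg/mL. Stain for 30 minutes on ice and wash.
4. Sort only B cells showing their assigned two colours and neither of the others.

Keep the block even with this strict gate, because Siglec binding could give a desirable cell extra colours and exclude it. As the evidence is limited, first run a pilot with and without the antibody. Look for fewer cross-reactive cells and preserved single-serotype populations.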